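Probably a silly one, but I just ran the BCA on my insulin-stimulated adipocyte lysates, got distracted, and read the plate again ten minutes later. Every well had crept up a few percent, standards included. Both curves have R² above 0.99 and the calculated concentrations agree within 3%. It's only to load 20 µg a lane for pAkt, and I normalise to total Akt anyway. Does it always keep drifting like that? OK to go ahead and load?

Yes, go ahead and load. The drift is normal because BCA has no true endpoint: protein keeps reducing copper, so the colour deepens by a few percent every ten minutes at room temperature. Your standards and samples rise together, which is why the concentrations agree. A 3% difference is only 0.6 µg in a 20 µg lane, and normalising to total Akt covers that anyway. Use either read with its own standard curve, and stick to that read for all samples.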